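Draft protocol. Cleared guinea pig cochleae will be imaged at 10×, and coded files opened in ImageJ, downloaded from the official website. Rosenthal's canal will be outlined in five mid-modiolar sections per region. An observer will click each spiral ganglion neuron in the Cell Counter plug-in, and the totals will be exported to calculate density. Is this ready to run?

Comments. Totals from a plug-in can depend on an unseen detection cutoff. The ImageJ website's ITCN, reportedly fixed at threshold 0.0, gives about 1.6 times the manual count, probably by including weak peaks. Its users need the UC Santa Barbara version at 0.1, or a rough whole-cochlea correction of 0.63.

That error requires software to pick the cells. Cell Counter only tallies the observer's clicks, so these are already manual counts, with no threshold to set and nothing to correct. Run it as drafted.

1. Outline and measure the canal in each coded section.
2. Mark each neuron once and export the totals.
3. Calculate density as 10,000 × count / area in µm².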